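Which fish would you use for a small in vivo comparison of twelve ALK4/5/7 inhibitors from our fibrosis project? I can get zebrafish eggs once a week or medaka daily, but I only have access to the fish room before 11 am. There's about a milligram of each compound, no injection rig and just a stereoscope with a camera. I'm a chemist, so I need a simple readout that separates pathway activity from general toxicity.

I'd use zebrafish. They spawn at lights-on, which suits your morning access, and one good weekly collection can cover all twelve compounds with an answer the next day.

Blocking ALK4/5/7 shuts down Nodal signalling, giving fused eyes, a missing or defective notochord and loss of trunk somites in an otherwise intact embryo. General toxicity looks different: opaque tissue, delay, swelling or death. Photograph at 24 to 30 hours, confirm the eyes at 48 when they are dark, and compare each compound's EC50 for fusion with its LC50.

Set up pairs with dividers the previous morning. Put ten fertilised eggs, chorions on, in 1 mL of E3 per well of a 24-well plate at 28.5 °C. Dose by the 16-cell stage, about 90 minutes after fertilisation, since late treatment weakens the phenotype. Try 0.1, 1, 10 and 50 µM at 0.5% DMSO, then refine with threefold steps. Include vehicle wells and 50 µM SB-505124 as your positive control. A milligram makes roughly 250 µL of 10 mM stock, which is plenty.

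Medaka are better if daily repeats matter most, but develop more slowly and have tough, hairy chorions. With them, use 7.5 µM SB-505124 and wait until the blastula stage, 6 to 8 hours after fertilisation, since adding it earlier can make them disintegrate. In either fish, the readout mainly reflects ALK4-type activity plus uptake, so check for precipitate and compare with your biochemical data before dismissing an inactive compound.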